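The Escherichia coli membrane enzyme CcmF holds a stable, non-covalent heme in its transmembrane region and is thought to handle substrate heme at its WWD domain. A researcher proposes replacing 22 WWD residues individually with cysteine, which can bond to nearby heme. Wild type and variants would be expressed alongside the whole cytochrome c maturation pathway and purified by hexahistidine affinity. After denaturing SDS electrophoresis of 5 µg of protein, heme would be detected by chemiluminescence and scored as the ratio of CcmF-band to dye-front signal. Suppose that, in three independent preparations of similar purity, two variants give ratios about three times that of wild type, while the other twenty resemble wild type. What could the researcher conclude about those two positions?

The researcher could conclude that cysteines at those two positions very likely form covalent crosslinks to heme. This places both residues close to heme and supports the idea that the WWD domain is a heme-handling site.

SDS unfolds CcmF and releases non-covalent heme, which runs at the dye front, whereas covalently attached heme travels with the protein. A reproducible threefold rise in the ratio, at equal loading and similar purity, means that a larger share of the heme stays with CcmF. A cysteine thiol must come within a few ångströms of a heme vinyl group to react with it, so the bond reports close contact.

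Could heme simply be clinging to the variants without a bond? Membrane proteins can retain a little heme in SDS, but wild type measures that background, and the twenty unchanged variants show that adding a cysteine to this domain does not generally raise it. Two separate substitutions would each have to make non-covalent binding much more resistant to denaturation. That is unlikely, since replacing a binding-site residue usually preserves or weakens binding, while thiol addition to a nearby vinyl group is familiar heme chemistry.

The other twenty positions may still include heme contacts, because crosslinking also requires a suitable orientation. The two positives mark sites where heme comes close enough, and in the right geometry, to be trapped.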